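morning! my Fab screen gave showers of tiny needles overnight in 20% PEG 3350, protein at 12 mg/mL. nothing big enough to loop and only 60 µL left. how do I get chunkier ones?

Morning! You have too much nucleation, so my best bet is to use those needles as seeds in drops with less PEG and less protein. You can try that with about 12 µL.

1. Make a seed stock. Crush one drop's needles, transfer them into 50 µL of their reservoir solution, and vortex with a seed bead. Make 1:100, 1:1,000 and 1:10,000 dilutions in the same solution, since seeds can dissolve in water. Keep them on ice and freeze the leftovers at minus 80 °C.
2. Dilute 12 µL of Fab to 8 mg/mL with 6 µL of its buffer, then spin for ten minutes at top speed to remove aggregates.
3. Set reservoirs at 10, 12, 14 and 16% PEG 3350, keeping the original salt, buffer and temperature.
4. Give each reservoir four drops of 1 µL protein plus 1 µL reservoir. Add 0.2 µL of a different seed dilution to three and leave the fourth unseeded. Streaking with a whisker works if that volume is awkward.
5. Check daily for a week. The sweet spot is where the unseeded drop stays clear and a seeded one grows a few crystals.

If unseeded drops still shower, lower the protein to 5 or 6 mg/mL. If only seeded ones do, dilute the seeds further. If everything stays clear, try 17 to 18% PEG with stronger seeds.

If they grow longer but stay thin, you probably need different packing. Seed into your original screen again, which takes about 15 to 20 µL of protein with a robot at 150 nL per drop. By hand, try half a pH unit either way, another salt, or 3 to 5% glycerol.

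Keep any modest rods, because 10 µm thickness can be enough at a microfocus beamline. Mount them on a mesh, using reservoir plus 20% glycerol as cryoprotectant.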